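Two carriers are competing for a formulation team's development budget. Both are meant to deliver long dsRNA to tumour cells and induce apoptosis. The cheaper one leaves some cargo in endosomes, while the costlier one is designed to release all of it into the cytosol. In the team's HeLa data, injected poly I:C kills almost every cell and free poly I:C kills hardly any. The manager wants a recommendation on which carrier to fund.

Hold the purchase until you have measured how much killing depends on TRIF and acidic endosomes alongside PKR.

**1. Why does successful injection fail to settle the choice?**

A needle determines where RNA starts, without establishing where it is detected. Even injected HeLa cells need TRIF and endosomal acidification for full, rapid death, although how the RNA would reach endosomes is unknown. Eliminating endosomal exposure might therefore sacrifice potency.

**2. How can endosomes matter when free RNA is nearly harmless?**

The protein cFLIP keeps TRIF signalling from unleashing caspase 8. It must be continually replaced, so it runs out when PKR stops protein synthesis. Expect PKR alone to kill about half the cells and the two signals together to kill nearly all.

**3. What comparison should decide the funding?**

Run both carriers and injection in parental cells and cells lacking PKR, TRIF or both, scoring death throughout hours 3 to 24. Repeat after six hours in 20 µM chloroquine. Because this drug can alter cargo release, check PKR activation by staining G3BP1 and TIAR granules. If both pathways contribute, favour the carrier that best engages both, then verify it in the intended tumour cells.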